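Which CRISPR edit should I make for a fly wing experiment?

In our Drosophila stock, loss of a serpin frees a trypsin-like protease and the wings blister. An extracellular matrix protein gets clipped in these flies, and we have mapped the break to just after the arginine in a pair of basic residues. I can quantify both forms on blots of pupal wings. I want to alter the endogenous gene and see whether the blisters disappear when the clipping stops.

Swap that arginine (P1) for glutamine and leave its partner alone unless you still see substantial clipping. Removing the pair feels safer, but you may gain hardly any resistance and end up with a near-null that blisters anyway. That lesson comes from just one protein in mice, so test it in flies.

The test that matters most uses homozygotes with the serpin intact. Set them against wild type, a matrix protein null and a protease null, scoring viability, wing sections and flight. Phenocopying the matrix null makes the stock useless for rescue. Phenocopying the protease null suggests that clipping has a normal job. Good expression, localization and dimerization cannot replace these crosses.

Then measure r, clipped divided by intact protein, in wings on a single blot, since S2 cells may miss residual activity. Suppression equals (r_disease − r_knockin) / (r_disease − r_healthy), with your edit in the serpin mutant.

Score rescue before the edit causes trouble of its own. If blisters persist, check the protein's abundance and remove the protease too. A cure with no extra decline in clipping means you should look at the enzyme's other effects.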